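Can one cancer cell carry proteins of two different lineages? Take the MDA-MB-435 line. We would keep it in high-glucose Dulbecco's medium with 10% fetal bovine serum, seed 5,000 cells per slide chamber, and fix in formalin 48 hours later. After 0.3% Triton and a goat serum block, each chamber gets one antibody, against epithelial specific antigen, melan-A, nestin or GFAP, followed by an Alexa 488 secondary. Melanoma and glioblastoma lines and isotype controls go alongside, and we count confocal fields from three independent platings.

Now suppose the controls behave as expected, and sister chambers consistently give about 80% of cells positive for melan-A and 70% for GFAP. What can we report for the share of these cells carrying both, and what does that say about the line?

Since each chamber receives one antibody, we never see both proteins in the same cell. Could the two stains therefore belong to separate populations? That would require their percentages to total no more than 100, and ours total 150. Only 20% of cells lack melan-A, so even if every one of those carries GFAP, the remaining 50 percentage points of GFAP-positive cells must also carry melan-A. At the other extreme, all the GFAP-positive cells carry it, giving 70%.

This arithmetic requires the chambers to sample the same population, which is reasonable for sister chambers handled alike and agreeing across three platings. Counting errors of a few points would move the limits slightly but could not erase the overlap. We would need double staining only to find the exact share or identify the individual cells.

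We can therefore report, by inference, that roughly 50% to 70% of the cells are positive for both. Under these conditions the line has a mixed marker phenotype, with at least about half its cells carrying a melanocytic and a glial protein together.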